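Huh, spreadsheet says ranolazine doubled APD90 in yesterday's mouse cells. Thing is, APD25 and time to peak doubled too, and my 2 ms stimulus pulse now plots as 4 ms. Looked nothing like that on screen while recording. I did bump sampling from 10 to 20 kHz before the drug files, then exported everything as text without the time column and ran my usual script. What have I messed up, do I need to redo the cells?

You almost certainly don't need to redo them. Your script is probably still assuming 10 kHz, so it gives each sample 0.1 ms when the drug files were recorded at 0.05 ms. That doubles every duration. The stimulus is the giveaway, because ranolazine can't turn a 2 ms command pulse into 4 ms.

Confirm the sampling rate in each original file's header, then rerun the 20 kHz files with the correct interval. The pulse should return to 2 ms, and APD90 should match a cursor measurement in your acquisition software. Rerun rather than just halving the spreadsheet values, since smoothing, baseline and stimulus blanking windows defined in samples also need adjusting. Maximum upstroke velocity will have been roughly halved too. If you're comparing that, filter and downsample the drug files to 10 kHz so both conditions match.

If the apparent increase was almost exactly twofold, expect little real change in APD90 after correction. If some prolongation remains, compare it with vehicle time controls. It may be real, since 30 µM ranolazine can lengthen mouse ventricular APs, probably by acting on currents besides late sodium.

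From now on, export the time column or have the script read the rate from the header, and make it flag any file where the pulse width is wrong. Check anything else recorded since you changed the setting, too.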